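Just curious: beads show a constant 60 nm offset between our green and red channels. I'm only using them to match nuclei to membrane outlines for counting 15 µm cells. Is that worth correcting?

No, I'd leave it. A 60 nm offset is 0.4% of a 15 µm cell's diameter, and smaller than a pixel at typical counting magnifications, so it won't change which outline a nucleus belongs to. Small, constant offsets like this are normal.

It would matter if you later measured colocalization of tiny puncta or distances of a few hundred nanometers between channels. Keep the bead images in case you do, and carry on counting.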